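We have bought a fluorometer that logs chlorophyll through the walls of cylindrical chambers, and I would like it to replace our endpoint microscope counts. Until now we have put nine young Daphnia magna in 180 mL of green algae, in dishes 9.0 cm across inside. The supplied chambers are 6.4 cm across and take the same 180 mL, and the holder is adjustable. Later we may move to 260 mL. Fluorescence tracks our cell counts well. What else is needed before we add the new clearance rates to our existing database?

The main job is to deal with the change in the shape of the water. Daphnia in a taller, narrower column rest more and clear less, probably because they spend longer swimming against gravity and meet less food. A perfectly calibrated instrument would faithfully report that lower rate.

1. Calculate r, the water depth divided by internal diameter. Your dishes hold water 2.8 cm deep, so r is about 0.31. The chambers hold it 5.6 cm deep, so r is about 0.87. Over that range, expect average swimming speed to fall by roughly 40%. Do not use that figure to correct clearance.
2. If possible, fit 9.0 cm chambers and recalibrate the fluorescence in them. This restores your original geometry and matters most.
3. Before switching, run the dishes and your chosen chambers together, with about six grazed and six grazer-free vessels of each kind. Match animal size, animals per litre, starting algae, temperature and intermittent mixing. Keep the lighting alike and measuring flashes brief, since directional light can alter swimming.
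4. Count final samples from both kinds by the same technique. Calculate clearance as V × ln(Cc/Cg)/(Nt), using volume V, final control and grazed densities Cc and Cg, animal number N and duration t.
5. Confirm that oxygen and control densities agree between shapes. Agreement excludes those explanations, but does not show that grazing is equal.
6. To check behaviour, film from two perpendicular directions and divide total distance by total time, including rests.
7. If you must keep the narrow chambers, report the measured difference and store their rates as a separate series.
8. For 260 mL, use thirteen animals and a diameter of (4V/(πr))^(1/3). Matching your dishes requires about 10.2 cm, with water 3.2 cm deep. Such scaling has not been directly tested and still changes depth, so ideally run both volumes at both ratios and test their interaction.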